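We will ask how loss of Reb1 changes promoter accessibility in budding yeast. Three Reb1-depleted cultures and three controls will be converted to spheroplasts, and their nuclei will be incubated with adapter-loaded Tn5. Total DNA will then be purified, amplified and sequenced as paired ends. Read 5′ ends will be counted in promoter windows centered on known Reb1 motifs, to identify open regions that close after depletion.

Library preparation was considered because tagmentation of crosslinked, sonicated yeast ChIP material puts many 5′ ends on the wrong side of a bound site. Ligation is preferable when those ends must locate the factor. Our libraries, however, come from total DNA after transposition of nuclei, which makes this ATAC-seq. Nothing depends on the strands flanking an immunoprecipitated crosslink, and an insertion reports accessibility on either strand. We will therefore retain Tn5, pool both strands, and compare normalized promoter counts between depleted and control cultures in the usual way.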